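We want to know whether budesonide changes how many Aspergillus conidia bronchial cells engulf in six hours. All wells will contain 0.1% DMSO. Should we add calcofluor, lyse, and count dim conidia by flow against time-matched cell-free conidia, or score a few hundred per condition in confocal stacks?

Solvent effects are the usual worry, but your DMSO is matched throughout. My concern is that the flow method reads a missing signal as a location. Anything under stress may stop displaying what a stain detects, and then gets misfiled. In tumors, receptor-binding probes can miss impaired T cells that are demonstrably there, probably because their receptors are too few or too weak.

Your conidia are impaired too, since epithelial cells suppress their metabolism without engulfing them. They can stain weakly while still outside, probably because germination stalls. Cell-free conidia escape this, however well timed, so uptake will look far too high and could bury any budesonide effect.

Take the confocal route. Prelabel all conidia, fix at six hours, and stain host membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). Image the full cell depth, score 100–200 cell-associated conidia per well, and call one internal only if orthogonal views show it wholly enclosed.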